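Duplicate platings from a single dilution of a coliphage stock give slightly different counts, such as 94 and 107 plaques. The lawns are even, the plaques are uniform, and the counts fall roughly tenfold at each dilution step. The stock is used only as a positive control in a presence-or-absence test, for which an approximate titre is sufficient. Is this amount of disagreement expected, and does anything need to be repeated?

Yes, that much disagreement is expected, and nothing needs repeating. Plaque counts follow roughly Poisson statistics, so a count near 100 has a standard deviation of about 10 from random sampling alone. Your counts of 94 and 107 are both within that distance of their mean. Even lawns, uniform plaques and tenfold steps all indicate that the assay is working.

To put the stock to use:

1. Average the counts, which gives about 100 plaques.
2. Divide by the volume plated in ml and by the dilution. For example, 0.1 ml of a 10^-6 dilution would give about 1 × 10^9 PFU/ml.
3. Label the stock with the date and the titre to one or two significant figures, and keep it at 4 °C in the dark.

With about 200 plaques counted, the 95% counting uncertainty is roughly 14% either way, which is ample precision for a positive control.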